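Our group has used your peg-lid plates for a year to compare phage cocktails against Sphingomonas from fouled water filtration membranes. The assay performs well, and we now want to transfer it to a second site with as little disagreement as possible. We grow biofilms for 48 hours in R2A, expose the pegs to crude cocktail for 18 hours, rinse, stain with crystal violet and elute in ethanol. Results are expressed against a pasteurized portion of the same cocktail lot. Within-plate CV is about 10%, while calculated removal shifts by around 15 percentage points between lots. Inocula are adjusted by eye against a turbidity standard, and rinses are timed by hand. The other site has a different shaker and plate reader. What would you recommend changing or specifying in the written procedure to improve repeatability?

I'd tackle lot variation first, since it could mask any site difference. Express results against pegs given an equal volume of plain medium, and report pasteurized cocktail separately. Heated lysate can itself increase biofilm, which could inflate removal differently for each lot. This doesn't hold everywhere, so compare several pasteurized lots with plain medium on one plate.

Specify each phage's titer, propagation host and harvest time, and run a shared reference lot on every plate. Define pasteurization by volume and time at measured liquid temperature, and confirm that no plaques remain.

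Replace visual adjustment with an OD600 calibrated to viable counts at each site, using shared frozen stocks. Specify shaker orbit as well as speed, plus temperature, well volume, humidity, lid type, and timed rinsing, staining and elution. Compare readers with one crystal violet dilution series at the same wavelength.

Before transfer, run the same lot at both sites on three days, agreeing on limits beforehand, such as mean removal within ten percentage points. If untreated biofilms differ, adjust shaking first.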